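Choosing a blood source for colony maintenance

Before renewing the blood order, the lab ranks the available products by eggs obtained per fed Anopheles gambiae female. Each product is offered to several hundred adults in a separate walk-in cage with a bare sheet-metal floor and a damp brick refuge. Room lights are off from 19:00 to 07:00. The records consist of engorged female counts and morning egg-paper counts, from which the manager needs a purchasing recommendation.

1. Hold off ranking products from unlit collections. Females in dark cages like these often leave eggs on the reflective floor, so good blood can appear to give poor yields.
2. Collect afresh two to three days after feeding. Before dusk, set filter paper on a saturated sponge in a 16 cm dish beside each refuge, where females already gather.
3. **Shine a dim, cool lamp on every dish throughout the night.** This makes it stand out from metal that probably resembles water. Begin with barely enough light to distinguish it, minimise spill and use untimed power. Leave the room cycle unchanged.
4. Next morning, remove the dishes, turn off the lamps and count eggs in precleaned floor patches. Multiply by floor area divided by sampled area to estimate the missed eggs.
5. Divide dish eggs by dish plus floor eggs. Support for the lamp comes from one facility, so check this fraction at several settings, including off.
6. Rank products over repeated feeds once capture is high and similar across cages. Otherwise, the purchase may reflect where females laid.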